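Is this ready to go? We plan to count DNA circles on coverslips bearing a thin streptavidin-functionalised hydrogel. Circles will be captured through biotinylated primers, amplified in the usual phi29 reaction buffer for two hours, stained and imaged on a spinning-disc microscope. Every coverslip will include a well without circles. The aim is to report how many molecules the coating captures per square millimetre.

False spots from trapped probe are the familiar worry with gels, and your blank wells will expose those.

But you are scoring a surface with a reporter whose visibility may itself depend on that surface. If the reporter spreads into a dim patch, a molecule that is present looks absent, while a mottled patch can pass for several.

Rolling circle products behave like this on streptavidin-coated glass in the usual buffer, probably because the growing DNA sticks down. Whether they do on your hydrogel is unknown. If so, you would likely understate its capture and could reject a good coating.

I would add a calibration first. On glass, the remedy is to amplify with 15% PEG 4000, which delivers about one bright, round spot for each captured circle and greatly outdoes compaction oligonucleotides. Test it on your gel with 0, 10, 15 and 20 µl of 50% PEG 4000 per 50 µl reaction, giving 0, 10, 15 and 20%. Compare the number, brightness and roundness of the spots. Estimate capture independently by subtracting unbound circles from input, using digital PCR across the junction, and go ahead with the mix that gives single, round spots in numbers closest to that estimate.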